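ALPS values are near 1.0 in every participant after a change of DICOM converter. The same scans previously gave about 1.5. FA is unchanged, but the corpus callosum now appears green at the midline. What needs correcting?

The gradient directions almost certainly need correcting, because the new b-vectors no longer match the image axes. The midline corpus callosum should be red, so green means left-right diffusion is being labelled as anterior-posterior. FA is unaffected by relabelling axes, whereas ALPS depends on them directly.

The simplest cause is an exchange of x and y, but check for a permutation of all three axes. With fixed ROIs, a pure x-y swap moves the large diffusivity along the association fibres into the numerator, so it need not bring ALPS down to 1.0. Look at the posterior limb of the internal capsule. If it is still blue, x and y are swapped, and you should also check whether the ROIs were moved to follow the wrong colours. If it is red, all three axes are permuted. A sign flip alone would change neither the colours nor the index.

To confirm, convert one scan both ways and compare the bvec files, image headers and voxel order. The converter may have reordered the image without reordering the vectors, or written vectors in scanner coordinates when your fitting software expects image coordinates. MRtrix's dwigradcheck will test permutations and flips for you. Don't simply reuse the old bvec file unless the image orientation and volume order are identical.

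The safest fix is to reconvert from DICOM with a current dcm2niix or your previous converter, keeping each image with its own bvec and bval files. If the DICOMs are unavailable, apply the verified permutation to the original vectors, checking each acquisition protocol separately. Then rerun motion and eddy correction and refit using the rotated vectors.

Before processing everyone, check that the callosum is red, the projection fibres blue and the association fibres green, and that your saved masks still sit correctly. Inspect the principal eigenvectors as lines too, since these reveal leftover sign flips. Your test scan should return to about 1.5.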